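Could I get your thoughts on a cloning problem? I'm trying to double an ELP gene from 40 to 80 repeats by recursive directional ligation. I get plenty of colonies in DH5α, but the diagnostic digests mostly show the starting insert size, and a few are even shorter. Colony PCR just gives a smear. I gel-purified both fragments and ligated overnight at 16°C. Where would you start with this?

I would start with vector background. Colonies carrying the original 40 repeats usually come from vector that has closed on itself or was never cut, and gel purification cannot prevent the former. The few shorter clones suggest some recombination between repeats, but that is probably the smaller problem. Drop the colony PCR, since ELP repeats often smear even when the clone is right.

To find out, transform equal amounts of vector without ligase, vector with ligase, and the full ligation. Colonies without ligase mean uncut plasmid, while a large increase with ligase alone means self-ligation. If both controls are nearly empty and the full ligation still gives 40 repeats, suspect recombination or donor plasmid carried over with the insert, which an insert-only transformation will reveal.

For the next attempt, digest 1 to 2 µg of vector for about three hours, dephosphorylate it with fresh phosphatase and run the gel well out beside uncut plasmid. Leave the insert phosphorylated, and cut the bands under blue light if you can. Ligate about 50 ng of vector with a three- to fivefold molar excess of insert. Your overnight incubation at 16°C is fine. If cutting stays incomplete and you use PflMI, check for an overlapping Dcm site, which would call for plasmid from a dcm-negative strain.

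I would also move to NEB Stable or Stbl3 and grow at 30°C, harvesting cultures before they sit in stationary phase. Pick 12 to 24 colonies, including small ones, and digest with enzymes flanking the gene, running the parent alongside. For pentapeptide repeats, expect a shift from about 600 bp to 1.2 kb, then sequence the best candidates by whole-plasmid long reads.

If background persists, switch to RDL by plasmid reconstruction, where two half-plasmids must join to give a viable vector. It may mean moving the gene into a compatible backbone, but it largely removes self-ligation.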